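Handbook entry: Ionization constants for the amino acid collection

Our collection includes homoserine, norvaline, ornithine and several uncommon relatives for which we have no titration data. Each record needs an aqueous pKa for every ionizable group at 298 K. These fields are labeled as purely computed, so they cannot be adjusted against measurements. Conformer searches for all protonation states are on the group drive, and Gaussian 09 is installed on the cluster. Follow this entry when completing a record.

1. Optimize the lowest conformer of each protonation state with IEF-PCM/6-31+G* in water, and obtain thermal corrections at that level. Zwitterions need the solvent to remain stable.

2. Switch to D-PCM with escaped-charge compensation for the energies. This is the central choice. Density spills beyond the cavity, and the familiar IEF-PCM, which handles that differently, can leave pKa about two units high with our cavities. Use `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and enter `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the extra PCM section. Expect typical errors to shrink by half a unit to a unit.

3. Find the compensation and the cavitation, dispersion and repulsion terms in the output. Uncompensated D-PCM forfeits the advantage.

4. Leave the cavity and basis alone. A tighter van der Waals cavity, SMD or COSMO radii can put results off by many units. Bigger bases usually raise and worsen predictions, probably because UAKS was calibrated with small ones.

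5. Put water and hydronium through the identical procedure. Experimental solvation energies may spoil the cancellation of model errors.

6. Add the thermal corrections and form ΔG for HA + H2O → A⁻ + H3O⁺ in kcal/mol, with all species at 1 M. Calculate pKa = ΔG/1.364 − 1.74. The last term accounts for the concentration of water.

7. Test water autoionization with pKw = ΔG/1.364 − 3.48. This setup should give about 15–16, although experiment gives 14, so a very different answer suggests an input mistake.

8. Inspect signed errors by group on known compounds to distinguish bias from scatter. Allow roughly one unit for backbone carboxyls, two for amino groups and three for side chains. Arginine and tyrosine side chains often run several units high.

9. Reconsider the model if the task changes. These settings were chosen and assessed on the same amino acids, so other chemistry needs a comparison on known analogues. With a fitted offset, IEF-PCM or CPCM may be at least as good.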